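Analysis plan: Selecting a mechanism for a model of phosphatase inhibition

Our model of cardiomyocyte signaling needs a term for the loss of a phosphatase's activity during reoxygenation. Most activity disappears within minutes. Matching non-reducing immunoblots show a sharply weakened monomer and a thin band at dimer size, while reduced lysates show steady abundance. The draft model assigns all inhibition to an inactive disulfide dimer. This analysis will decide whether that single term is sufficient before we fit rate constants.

The decision depends on the true dimer fraction, which the existing blots cannot supply. A reversible modification may prevent the antibody from recognizing monomer. If it also inhibits the enzyme, band loss will track activity loss closely and appear to confirm the model even when dimers are scarce. Reduction in the tube reverses both states, so we will reduce after electrophoresis on a diagonal gel.

First, control and reoxygenated cells will be exposed to 100 mM N-ethylmaleimide for five minutes and lysed. Activity will be assayed in parallel unblocked cultures. Each blocked lysate will be combined with ladder and resolved slowly in two non-reducing lanes. Immediate blotting of one gives L, the fractional drop in monomer relative to control.

Next, the second lane will be cut out and reduced, beginning at 500 mM DTT for 15 minutes at 65 °C. We will vary DTT until signal stops rising, since incomplete unmasking would falsely favor the dimer model. The strip will then be set across a new gel, covered with reducing buffer, electrophoresed and immunoblotted.

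From unsaturated images on a shared scale, we will compute f = C/(C + D). D denotes monomer on the diagonal, and C denotes all signal at that height derived from heavier species. Provided control enzyme is entirely visible monomer, L − f approximates the concealed pool.

Finally, we will compare f with fractional activity loss. Rough agreement will justify keeping the single term provisionally. If f is much smaller, we will add a candidate inhibited monomer state without specifying its chemistry. Small gaps will not decide the matter, because poor entry of large complexes makes f semiquantitative.

We will verify constant abundance in reduced lysates, migration of peroxiredoxin 1 dimer below the diagonal, and equal detection in reduced samples with and without blocker. Masking has been inferred for just one protein and may not occur here. Until f is measured, no dimerization rate will be fitted.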